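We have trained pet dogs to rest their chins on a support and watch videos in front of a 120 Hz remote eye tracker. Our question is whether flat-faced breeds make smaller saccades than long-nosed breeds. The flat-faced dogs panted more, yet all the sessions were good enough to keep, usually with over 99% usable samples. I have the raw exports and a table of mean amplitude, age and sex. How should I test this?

Start by computing each dog's percentage of invalid samples during the videos. Panting may interrupt tracking, and a few gaps around saccades can make them look smaller. Breed may cause the panting, but the resulting shrinkage would still be an artifact.

Report `amplitude ~ head_type + age + sex` alongside the same model plus continuous `percent_invalid`, giving confidence intervals. Claim robustness only if the difference persists and the groups share a range of loss. Direct evidence for this clipping mechanism is thin, so plot amplitude against loss within each group to gauge its importance in your dogs.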